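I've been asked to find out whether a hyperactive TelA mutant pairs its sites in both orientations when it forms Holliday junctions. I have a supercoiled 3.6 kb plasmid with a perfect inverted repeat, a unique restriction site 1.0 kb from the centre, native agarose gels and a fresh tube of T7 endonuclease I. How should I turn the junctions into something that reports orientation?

The information lies in which pieces are neighbours, and I would be reading it by cutting. Any such readout loses its meaning if the cuts separate all the pieces. I need like arms still joined, at 5.2 and 2.0 kb, as well as the 3.6 kb product. Free arms of 2.6 and 1.0 kb look identical whichever way the sites paired, so I might mistake missing bands for a missing orientation.

Free arms are just what this nuclease mostly gives with hyperactive TelA junctions at perfect repeats, as though it cut four strands. Even 3 units for 10 minutes at 30 °C does it. Blaming symmetry is tempting but unproven. One asymmetric position changes little, and with three, the same plasmid can give either pattern.

So I'll form junctions on supercoiled DNA, linearize, and purify each slow species. I'll dilute the nuclease below 3 units and take early time points, alongside untreated junction and digested unreacted linear substrate. Gentler cutting may reveal two-arm products, though that isn't assured. If I get only single arms, I'll report orientation as undetermined.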